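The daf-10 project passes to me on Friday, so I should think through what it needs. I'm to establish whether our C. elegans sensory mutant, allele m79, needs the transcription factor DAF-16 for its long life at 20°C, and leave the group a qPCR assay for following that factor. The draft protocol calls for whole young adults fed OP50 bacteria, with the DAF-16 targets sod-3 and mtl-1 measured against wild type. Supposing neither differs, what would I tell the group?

I would tell them that this is how the strain behaves. At 20°C, whole young adult daf-10(m79) worms don't raise either transcript, yet most of their extra lifespan depends on DAF-16. The draft would miss that, so my main effort goes into genetics.

I'll start the cross to daf-16(mu86), a null allele, immediately. Once the double is confirmed, I'll score lifespan in wild type, daf-10, daf-16 and the double in parallel. The comparison is daf-10's proportional gain over wild type against the double's over daf-16 alone. A smaller gain means partial dependence, and no gain means full dependence. An equal gain would make me look elsewhere. I expect most of it to go, and I'll describe that as a requirement, because ordinary basal DAF-16 activity could be all the worms need.

While the cross proceeds, I'll run sod-3 and mtl-1 with a daf-2 insulin receptor mutant added as a positive control. All strains get the same food and temperature and are harvested at the same stage, with three biological replicates and several reference genes. If daf-2 shows no induction, I'll repair the assay. I would keep these reporters only if they rose in our mutant and that rise needed daf-16.

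For the group's assay, my first candidates are dod-24 and T24B8.5, which DAF-16 represses in other settings. Both go down in daf-10, though I can't assume DAF-16 is responsible, particularly as the dod-24 drop requires the nuclear receptor DAF-12. I'll also try sodh-1, which rises on daf-10 microarrays, and score it separately as an induced target.

Each candidate gets measured in the four lifespan strains. I'll calculate ΔCt as the target's cycle threshold minus the reference mean, then fit a two-way ANOVA with daf-10 and daf-16 genotypes as factors. I need an interaction showing that the daf-10 change shrinks without daf-16. If that is missing, I'll test DAF-12 and immune signalling, since these genes also respond to infection.

The group gets its answer from the lifespans, and only genes that pass go into the protocol.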